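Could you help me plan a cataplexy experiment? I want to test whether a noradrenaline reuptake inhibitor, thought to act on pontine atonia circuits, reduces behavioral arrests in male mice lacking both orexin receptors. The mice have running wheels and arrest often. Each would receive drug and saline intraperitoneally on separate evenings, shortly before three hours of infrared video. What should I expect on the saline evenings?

Give every mouse both treatments in random order, and compare its drug count with its own saline count. Expect arrests to stay frequent enough after saline for a reduction to show.

Control arrests can nearly vanish when narcoleptic mice carry a pontine cannula and receive vehicle through it shortly before recording. Your doses go into the abdomen, so that concern does not apply, wherever the drug eventually acts. Allow washout between evenings, score the videos blind, and run the ordinary crossover with your usual sample size calculation.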